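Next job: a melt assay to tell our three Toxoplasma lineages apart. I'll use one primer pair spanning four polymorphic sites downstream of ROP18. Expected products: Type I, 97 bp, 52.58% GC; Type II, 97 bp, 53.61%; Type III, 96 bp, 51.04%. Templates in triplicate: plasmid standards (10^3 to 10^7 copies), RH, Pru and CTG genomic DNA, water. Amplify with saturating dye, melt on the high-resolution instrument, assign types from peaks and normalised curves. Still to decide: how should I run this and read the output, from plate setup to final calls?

The tightest comparison is Type I against Type II, with 51 versus 52 GC pairs in 97 bp. At roughly 0.4 °C per percentage point of GC, II should melt about 0.4 °C above I, and III about 0.7 °C below I. Sequence context will alter these estimates, but a high-resolution instrument typically repeats to about 0.1 °C, so all three should separate with consistent reaction conditions.

For the plate, use one master mix and equal volumes, and dilute all templates in the same low-salt buffer. Five levels of three plasmids in triplicate take 45 wells, and genomic samples and water bring the total to 57. Aim for about 10^4 to 10^5 parasite genomes per reaction. Add concentrated plasmids last, then seal and spin.

Run about 40 cycles, annealing near 60 °C if that suits the primers. Denature at 95 °C, cool to reanneal, and melt from 70 to 95 °C in steps of 0.1 °C or finer.

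Check amplification first. Accept wells with a clean plateau, a Cq below about 30 and one main melt peak. Water should give no target peak. Normalise all wells using the same windows before and after the transition, and leave temperature shifting off, since it would remove the Tm differences being measured. View derivative peaks and difference curves against the Type I plasmid. Use each dilution series to define that type's Tm range, and compare samples with standards of similar Cq.

Call a type when all three replicates match one standard in both peak position and curve shape, and repeat any that fall between clusters. CTG should melt lowest and match Type III, RH should lie in the middle with Type I, and Pru should melt highest with Type II.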